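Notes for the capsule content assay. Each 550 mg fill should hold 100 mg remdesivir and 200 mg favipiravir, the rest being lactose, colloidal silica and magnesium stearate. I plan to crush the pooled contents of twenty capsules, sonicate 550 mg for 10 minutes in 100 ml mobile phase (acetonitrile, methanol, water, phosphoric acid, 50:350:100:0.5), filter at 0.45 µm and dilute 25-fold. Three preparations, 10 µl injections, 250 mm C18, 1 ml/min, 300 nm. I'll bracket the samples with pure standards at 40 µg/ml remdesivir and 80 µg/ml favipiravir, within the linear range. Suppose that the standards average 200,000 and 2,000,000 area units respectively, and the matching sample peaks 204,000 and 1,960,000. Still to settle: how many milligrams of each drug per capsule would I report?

Within the linear range, each drug's peak area is proportional to its concentration, so each sample peak is compared with the standard of the same drug. The tenfold difference between the two standard areas reflects their different concentrations and absorptivities, and cancels in those ratios.

Could anything else in the fill add area at 300 nm? It would have to dissolve, absorb there and elute with a drug. Lactose and stearate have no chromophore that absorbs appreciably at that wavelength, and silica is insoluble and removed by filtration. The solvents are essentially transparent there too, and the sample is dissolved in the mobile phase itself. None of these can meaningfully inflate either peak, so the areas can be used directly.

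The 550 mg portion equals one fill. Dissolving it in 100 ml and diluting 25-fold gives an effective volume of 2,500 ml, with nominal concentrations of 40 and 80 µg/ml, matching the standards.

For remdesivir, 204,000/200,000 × 40 µg/ml gives 40.8 µg/ml, and multiplying by 2,500 ml gives 102 mg.

For favipiravir, 1,960,000/2,000,000 × 80 µg/ml gives 78.4 µg/ml, and multiplying by 2,500 ml gives 196 mg.

I would report 102 mg remdesivir and 196 mg favipiravir per capsule, or 102% and 98% of the label claim, as means for the pooled contents, with the relative standard deviation of the three preparations beside each.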